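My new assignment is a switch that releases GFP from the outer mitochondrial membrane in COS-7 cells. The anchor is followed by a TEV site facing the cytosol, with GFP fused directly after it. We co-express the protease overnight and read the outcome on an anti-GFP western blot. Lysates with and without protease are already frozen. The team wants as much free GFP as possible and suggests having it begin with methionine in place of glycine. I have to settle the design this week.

A blot changes the readout, but the protease still has to reach a site right against a folded barrel. In cells, that arrangement can leave over half the substrate intact by morning. Methionine's good reputation comes from in vitro digests. Added to an already sluggish junction, it could leave me with hardly any free GFP to stabilize.

I will blot the frozen lysates first and calculate the uncut fraction as full-length signal divided by full-length plus released signal. Degradation of the product would inflate that number, so I will also compare both bands with the protease-free lane after correcting for loading. If the precursor keeps shrinking across a plasmid titration, cleavage is still limiting.

My redesign will leave glycine in place and separate it from GFP with about ten residues of charged linker, using FLAG. I expect much fuller cutting and possibly better product survival. That expectation comes from a small family of FRET constructs, so I will test old and new designs at one subsaturating dose. I want the precursor nearly gone and a correspondingly strong free GFP band.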